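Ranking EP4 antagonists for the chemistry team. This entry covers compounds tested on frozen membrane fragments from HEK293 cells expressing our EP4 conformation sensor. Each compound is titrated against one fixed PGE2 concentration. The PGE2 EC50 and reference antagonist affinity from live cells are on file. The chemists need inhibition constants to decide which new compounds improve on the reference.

The usual approach takes the agonist dose and IC50 correction from the filed EC50. However, cell disruption often weakens prostanoid binding, even with a direct sensor in unchanged buffer. An intended EC80 could yield under 30% activation, and good compounds could look inferior to the live-cell reference.

1. Remeasure PGE2 potency in membranes, expecting an EC50 roughly 10 to 30 times higher. Use eight half-log concentrations spanning 0.3 to 1,000 times the filed value, if soluble, to capture the plateau.
2. Include intact cells and verify that both curves saturate. Reports differ between laboratories, so the loss needs checking here.
3. Set the challenge dose at four times the measured membrane EC50, which gives 80% activation at unit slope.
4. For competitive antagonists at equilibrium, estimate Kb = IC50/(1 + [PGE2]/EC50). Use the membrane EC50, because the filed one would distort every constant.
5. Retest the reference on those membranes, since antagonists can also bind about tenfold more weakly. Rank compounds within one preparation and name it in the report.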